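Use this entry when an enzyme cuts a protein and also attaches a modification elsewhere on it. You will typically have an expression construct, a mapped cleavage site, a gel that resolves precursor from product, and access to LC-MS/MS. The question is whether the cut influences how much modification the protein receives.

A quick cleavage-site substitution can make cleavage look necessary when it is not. Even a conservative change may trap the enzyme and suppress nearby modification. Evidence comes from limited work on HCF-1 fragments, so test this possibility in your system.

1. Mutate the docking residues and preserve the cleavage residue. This is the key control because it blocks cutting without retaining the enzyme.
2. Delete the site for independent confirmation. Keep a cleavage-site substitution only to assess trapping.
3. Check peptide coverage before ordering. Add any necessary lysines to all constructs, verifying that neither reaction changes.
4. Confirm that cleavage is lost, and measure binding with cofactor, since omitting it can mask tighter binding. Test the modified region alone, because it must recruit the enzyme independently.
5. Measure mutants, precursor and product separately, in replicate. Divide each peptide form's signal by the sum of all forms, including unmodified, to cancel loading differences.
6. Read the constructs together. A decrease unique to the substitution indicates an artifact. A change shared by docking mutant and deletion implicates cleavage or recruitment. If both match precursor and product, cleavage matters little.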